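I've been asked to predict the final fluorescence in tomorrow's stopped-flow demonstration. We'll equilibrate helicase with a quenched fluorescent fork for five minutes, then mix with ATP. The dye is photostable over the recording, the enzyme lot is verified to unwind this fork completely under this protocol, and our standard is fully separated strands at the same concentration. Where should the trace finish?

Bleaching is the obvious worry, but the dye is stable for as long as we record.

What catches my eye is that the enzyme waits with one substrate and is started with the other. An enzyme's treatment before a reaction can affect its yield. Yeast Hrq1, for instance, can unwind about twice as much fork when it waits with ATP instead of DNA, for reasons still unknown. Could our endpoint be similarly depressed?

That would require some fork to remain unwound at the end, and this lot leaves none. Another order might change the speed, but it cannot improve on complete separation. I'll start with ATP as written, and expect the trace to level off at the standard's fluorescence.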